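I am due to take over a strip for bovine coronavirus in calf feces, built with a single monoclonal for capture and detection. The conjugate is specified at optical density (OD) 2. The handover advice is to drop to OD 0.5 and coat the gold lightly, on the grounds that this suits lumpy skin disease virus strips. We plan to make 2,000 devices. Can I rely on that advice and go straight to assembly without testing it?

No, I can't. The effect behind the advice is real: lumpy skin disease virus strips with 2F10 on both sides lose signal as OD climbs from 0.5 to 2, and as the coating gets heavier. Same-antibody foot-and-mouth disease virus strips decline similarly. But strips using one Salmonella clone improve with more conjugate until background stops them around OD 4–6. Why labs differ is unsettled, and neither direction is a safe default for my target. Cutting the gold fourfold could throw away good signal, just as adding it blindly could.

The first check is small. I'll use OD 1, 2 and 4 at our usual volume, each with negative fecal extract and a weak positive in that extract, in duplicate. That is twelve strips to protect 2,000. If more gold fades the line, I go down. I go up only if it deepens the line and leaves the negatives clear.

Next I need to settle coating and dose together. I'll find the lowest antibody loading that withstands salt, then make batches at half, one, one and a half, and two times that level. Sparse coating can aggregate gold, so I'll scan each batch's spectrum. The sound ones get tested from OD 0.5 through 8 in doubling steps, with unchanged volume and blanks throughout.

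I'll also ask for a clone against a different epitope. If it makes a pair with clean blanks, I'll use that pair, after the same titration. A different clone name isn't enough, because overlapping epitopes might leave me with the same trouble.

Finally, I'll compare the chosen and inherited recipes across serial antigen dilutions, as a benefit to the detection limit can't be assumed from line color.

The twelve strips go first, and assembly waits for the confirmed recipe.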